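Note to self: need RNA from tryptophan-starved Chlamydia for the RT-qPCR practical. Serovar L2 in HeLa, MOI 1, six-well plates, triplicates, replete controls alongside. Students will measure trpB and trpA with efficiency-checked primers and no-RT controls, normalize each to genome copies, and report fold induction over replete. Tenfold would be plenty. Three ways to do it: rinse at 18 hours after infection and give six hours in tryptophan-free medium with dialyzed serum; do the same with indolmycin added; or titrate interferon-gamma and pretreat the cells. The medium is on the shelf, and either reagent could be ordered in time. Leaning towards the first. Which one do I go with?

All three treatments can make Chlamydia short of usable tryptophan, but they do so differently. Withdrawal lowers the free amino acid directly. Indolmycin inhibits the bacterial enzyme that loads it onto tRNA, while interferon-gamma makes the host destroy it through IDO, with a response that depends on dose, timing and the HeLa stock. For this practical I mainly need TrpR to release the operon, and since its corepressor is free tryptophan, withdrawal acts on the right signal.

Strains also differ, and some ocular isolates have damaged or missing trp genes. L2 has an intact, regulated operon, so that concern falls away. Developmental form matters too, because elementary bodies would respond poorly, but at 18 hours the population is mostly actively transcribing reticulate bodies.

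Could the cells remain supplied even though the medium is nominally empty? Ordinary serum would bring tryptophan back, but this serum is dialyzed, and the rinse removes most carryover. Host pools and protein turnover will provide some, although both host and bacteria keep consuming it. I only need the concentration low enough to relieve repression, and six hours is long compared with a bacterial transcriptional response. Starting from a strongly repressed baseline, tenfold seems a reasonable expectation, even if I cannot name the exact figure.

The replete cultures will probably make more genomes during those hours, and at an MOI of 1 not every cell will be infected. Normalizing to genome copies handles those differences in bacterial load without assuming that a housekeeping transcript stays constant. The no-RT controls will reveal contaminating DNA, and the primer efficiencies are checked. Nor do trpB and trpA have to rise equally, since each is compared with its own replete value.

Indolmycin would add a purchase and a second mechanism to explain, and interferon would add a titration, with no evident need for either at this modest target. I am going with the first option: rinse at 18 hours, give six hours in tryptophan-free medium with dialyzed serum, and harvest alongside the controls.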